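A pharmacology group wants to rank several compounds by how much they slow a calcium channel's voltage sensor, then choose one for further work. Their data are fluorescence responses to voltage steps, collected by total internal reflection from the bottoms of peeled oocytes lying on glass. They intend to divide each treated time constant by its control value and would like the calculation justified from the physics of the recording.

Measure the time constants on a hydrated polyethylenimine cushion before ranking anything. The reason follows from the current path.

Saline of resistivity ρ in a cleft of height h has sheet resistance ρ/h. It feeds membrane with capacitance C per area, so voltage spreads inward diffusively with coefficient h/(ρC). For a contact disc of radius a, the slowest mode has τ ≈ ρCa²/(6h). Taking 0.8 Ω·m, 0.01 F/m² and 200 µm gives roughly 10 ms at 5 nm and 1 ms at 50 nm, before allowing for folds.

This lag inflates fast control values proportionally most, pushing the ratios toward one. Height governs it, so albumin's few nanometres offer little relief. The gap must grow while staying below the optical reach of about 100 nm. Polyethylenimine achieves this even though it is cationic. Apply the 750 kDa form to clean glass at about 8.6 mg/mL in saline for 30 minutes, rinse thoroughly and keep it submerged.

The resulting height is unknown. Require di-8-ANEPPS responses from the underside to be severalfold faster than control kinetics, and verify fast rates by cut-open fluorimetry.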